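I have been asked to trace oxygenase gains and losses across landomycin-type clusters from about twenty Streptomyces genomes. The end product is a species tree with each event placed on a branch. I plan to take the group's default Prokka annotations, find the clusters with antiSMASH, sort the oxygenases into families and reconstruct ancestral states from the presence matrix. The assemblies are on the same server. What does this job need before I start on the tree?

Every zero in my matrix can become an evolutionary event, so each must reflect the DNA. The Prokka files cannot guarantee that. Default Prokka discards a coding sequence that overlaps a predicted RNA, even a tRNA on the other strand, and antiSMASH inherits the omission. An oxygenase dropped in one clade would look like an ancestral loss. Dropped in most strains, it could make the rest look like gains.

So I need fresh gene calls from the unannotated assemblies:

`antismash --taxon bacteria --genefinding-tool prodigal --output-dir strain01 strain01.fasta`

That includes the outgroups and any public genomes, whose annotations can have the same hole. I cannot tell in advance how many cells will change, if any, but a single one can move an event to another branch.

Next I will assign families by protein similarity and gene order, and check each remaining zero with tblastn. An oxygenase with close homologues that turns up only in the FASTA run gets a one, with a note about the conflict. I will reconstruct ancestral states from that matrix.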